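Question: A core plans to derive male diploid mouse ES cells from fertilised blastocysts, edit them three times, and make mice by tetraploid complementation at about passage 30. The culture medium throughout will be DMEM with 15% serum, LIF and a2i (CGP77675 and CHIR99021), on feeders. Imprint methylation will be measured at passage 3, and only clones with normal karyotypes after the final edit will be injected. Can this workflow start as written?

Model answer: Aneuploidy is the familiar danger of long culture, but the final karyotype already covers it.

The gap is that a medium suited to establishment continues long after the last test of an inherited mark. A slow, cumulative loss would be invisible at the time of testing and greatest at the time of use.

In mouse androgenetic haploid cells, this medium gives good early passages, followed by declining paternal methylation at the H19 and IG differentially methylated regions. Serum is probably responsible. Diploid cells carry the same paternal marks, so erosion is worth suspecting, although the haploid findings don't establish it. If it occurred, the core might blame small or missing pups on its edits.

The workflow should first be tested against the haploid schedule. This keeps 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating onward, but allows serum only for the outgrowth and one or two passages. Haploid outgrowths need that start in order to passage, and afterward the cells move permanently to serum-free N2B27. The core should switch half of each line at that point and bisulfite sequence both regions at passage 30. Intact diploid cells should read near 50%, as only the paternal copy is methylated. If the serum half falls while the switched half holds, the early switch should become routine.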